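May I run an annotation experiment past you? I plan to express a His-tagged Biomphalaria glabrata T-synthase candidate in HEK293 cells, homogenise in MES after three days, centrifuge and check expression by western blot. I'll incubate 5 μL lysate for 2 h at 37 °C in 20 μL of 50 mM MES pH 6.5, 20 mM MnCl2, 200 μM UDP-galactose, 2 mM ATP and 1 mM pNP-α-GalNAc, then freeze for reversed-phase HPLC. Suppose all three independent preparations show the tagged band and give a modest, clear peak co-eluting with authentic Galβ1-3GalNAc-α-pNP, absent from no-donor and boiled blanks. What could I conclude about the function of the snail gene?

The measured product can be traced back to everything in the 5 μL of lysate. Homogenisation releases the snail protein, but also the cells' own Golgi membranes. HEK293 cells make core 1 O-glycans using human T-synthase, C1GALT1, and its chaperone Cosmc. A clarifying spin leaves much of that enzyme in the supernatant on small vesicles, and no purification follows. The western blot shows that the tagged protein is present, but not that it is active.

In the reaction, human T-synthase uses the same manganese, UDP-galactose and aryl α-GalNAc acceptor to make exactly the same disaccharide, so HPLC cannot distinguish its source. Omitting donor or boiling silences both enzymes, and all three preparations share the background. Over two hours, host activity could plausibly supply the whole of a modest peak.

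The result would therefore show core 1 synthase activity in the lysate, without establishing the snail gene's function. A similar peak is expected from empty-vector cells, which should be assayed at equal total protein. Assignment requires a clear excess over that background, lost with a comparably expressed catalytic mutant. The cleanest test is expression in C1GALT1-knockout HEK293 cells, where product appearing only with the intact candidate would support the annotation.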